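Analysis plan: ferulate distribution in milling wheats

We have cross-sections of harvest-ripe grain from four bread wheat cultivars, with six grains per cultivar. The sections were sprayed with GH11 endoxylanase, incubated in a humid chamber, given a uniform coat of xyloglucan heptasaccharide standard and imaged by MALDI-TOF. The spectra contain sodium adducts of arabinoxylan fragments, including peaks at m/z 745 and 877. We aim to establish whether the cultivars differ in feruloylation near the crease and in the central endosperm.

The natural first choice is to map 745 and 877 directly as feruloylated oligomers, and that is what we will do. This reading fails in young grain, where heavy acetylation produces strong ions at 743 and 875 whose M+2 isotopes cover the targets. Such tissue needs acetylxylan esterase in the digest. All our grain is mature, so xylanase alone is adequate and the existing images can be used.

1. We will outline the crease region and central endosperm on optical images before viewing the ion maps.
2. We will normalize the maps to the xyloglucan standard and display them on a common scale.
3. Within each region, we will divide summed feruloylated signal by summed nonferuloylated arabinoxylan signal, using one peak list for all cultivars.
4. We will compare cultivars region by region, treating each grain as one replicate.

The ratios will be reported as relative indices of feruloylation. They do not give ferulate content, because the two classes of oligomer ionize differently.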